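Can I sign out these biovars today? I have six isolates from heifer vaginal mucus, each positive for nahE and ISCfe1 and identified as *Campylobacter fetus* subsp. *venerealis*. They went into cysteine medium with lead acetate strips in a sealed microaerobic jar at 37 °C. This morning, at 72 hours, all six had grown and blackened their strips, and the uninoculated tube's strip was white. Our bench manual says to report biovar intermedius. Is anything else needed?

Yes, you can sign them out today as biovar intermedius, and no further test is needed.

The 72-hour reading causes trouble when an isolate's strip is still white. Some intermedius isolates release H₂S slowly, and about a fifth would be mistaken for biovar venerealis at that point. Such cultures are held as pending, read again at five days and checked by L-cysteine transporter PCR if they remain negative.

All six of yours have already blackened the paper, so there is no negative to misinterpret. Blackening at either reading counts, and two more days could not change the assignment.

Your other checks support the ordinary interpretation. The sealed jar and white control strip argue against contamination. Having both nahE and ISCfe1 establishes the subspecies, which matters because subspecies *fetus* usually produces H₂S as well.

Write the report as "*Campylobacter fetus* subsp. *venerealis* biovar intermedius", and state that H₂S was detected by lead acetate strip over cysteine medium at 72 hours. Tell the submitting veterinarian promptly, since this organism causes bovine genital campylobacteriosis.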